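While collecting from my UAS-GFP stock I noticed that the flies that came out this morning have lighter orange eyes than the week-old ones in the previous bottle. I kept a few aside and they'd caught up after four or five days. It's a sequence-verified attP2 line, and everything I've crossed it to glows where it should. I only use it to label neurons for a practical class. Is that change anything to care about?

No, that's normal. The orange comes from the mini-white marker, and eye pigment keeps building up for several days after a fly emerges. It is especially noticeable in orange eyes, where there is much less pigment than in wild-type red ones. Your flies catching up in four or five days is just what you'd expect.

The shade doesn't tell you how well the GFP will work, and your crosses show that it's doing its job, so carry on using the stock. If students ever sort by eye colour, have them compare flies of the same age and sex, as males often look darker.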